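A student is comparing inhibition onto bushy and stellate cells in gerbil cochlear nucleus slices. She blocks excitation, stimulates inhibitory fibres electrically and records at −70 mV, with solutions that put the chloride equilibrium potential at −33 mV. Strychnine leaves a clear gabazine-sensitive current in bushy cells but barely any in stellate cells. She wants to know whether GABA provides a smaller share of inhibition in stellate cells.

**1. Does the tiny remainder establish a tiny GABA conductance?**

No, because I_GABA/I_gly = (g_GABA/g_gly) × (V − E_GABA)/(V − E_gly). Despite dialysis, these reversals can differ by 10–15 mV and lie as much as 30 mV below the calculated chloride potential. Suppose GABA reversed at −62 mV and glycine at −48 mV in a stellate cell. The driving-force factor would be 8/22, shrinking the apparent ratio nearly threefold. Bushy cells could have quite another factor, creating or concealing a difference between types.

**2. What should she record instead?**

She needs both components' current-voltage relations from every cell. Using caesium and QX-314 internally, she should cover −105 to +15 mV in shuffled 10 mV increments, stimulating 600 ms into each 800 ms step. She should run four repeats with trials 10 seconds apart, do the same in strychnine, and finally verify that adding gabazine eliminates the response.

**3. How does she obtain a trustworthy share?**

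She subtracts a cubic baseline, fitted around a 100 ms gap containing the response, and averages 4–20 ms after stimulation. From each command voltage she subtracts the junction potential and the product of total current and uncompensated series resistance. After fitting splines, she takes the strychnine curve as GABA and subtracts it from control at matched corrected voltages to get glycine. Their slopes at −60 mV give each cell's g_GABA/(g_GABA + g_gly), which she reports with her stimulus and window. Distant synapses may remain underrepresented.

Current ratios at +10 to +40 mV should roughly agree with her conductance ratios. Evidence for unequal reversals is limited and mixed, so she should also compare where her two curves cross zero. Matching crossings would justify using amplitudes.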